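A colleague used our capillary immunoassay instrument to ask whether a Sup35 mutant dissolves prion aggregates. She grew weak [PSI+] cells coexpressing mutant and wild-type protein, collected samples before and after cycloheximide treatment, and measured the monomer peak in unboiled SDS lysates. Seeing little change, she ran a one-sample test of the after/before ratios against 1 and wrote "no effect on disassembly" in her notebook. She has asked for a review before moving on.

The conclusion does not follow, because 1 is the wrong reference. Whichever instrument reads it, the monomer pool reflects release minus capture, and blocking ribosomes leaves capture running. A weak variant with only wild-type Sup35 is expected to lose monomer. Her steady peak could therefore be the very effect she was seeking.

She should repeat the experiment alongside a wild-type strain with the same variant and matched total Sup35, using at least five cultures of each. After taking a starting sample, she should divide each culture between cycloheximide and cycloheximide plus 3 mM guanidine hydrochloride, then resample at about 100 minutes. She should also verify that polymers do not contribute to the capillary peak.

Two tests on the after/before ratios replace her original one. The first asks whether the mutant's ratio is above wild type's without guanidine. The second asks whether inhibiting Hsp104 with guanidine makes the mutant's pool decline again, which argues against protein that simply cannot join aggregates. Wild type with guanidine shows the drug's general effect. Passing both tests supports enhanced resolubilization, though it does not demonstrate net clearance.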